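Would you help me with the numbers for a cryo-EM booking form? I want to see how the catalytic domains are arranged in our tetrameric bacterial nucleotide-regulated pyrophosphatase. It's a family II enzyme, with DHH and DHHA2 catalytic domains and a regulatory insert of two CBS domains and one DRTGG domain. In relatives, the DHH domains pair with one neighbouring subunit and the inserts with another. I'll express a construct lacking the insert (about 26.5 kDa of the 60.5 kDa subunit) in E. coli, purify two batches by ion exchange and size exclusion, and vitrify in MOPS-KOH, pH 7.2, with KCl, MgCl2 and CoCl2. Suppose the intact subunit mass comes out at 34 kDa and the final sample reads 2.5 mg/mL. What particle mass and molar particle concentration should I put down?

A tetramer built this way is held together by two different contacts. The DHH domains join each subunit to one neighbour, and the regulatory inserts join it to another, linking two catalytic dimers into a ring of four. Particle mass therefore depends on which contacts survive in your construct.

Does deleting the insert simply make a smaller tetramer? That would require the catalytic dimers to hold on to each other without it, and nothing in the arrangement you describe would do that. You keep the DHH interface and remove the link between dimers. Family II pyrophosphatases that naturally lack the insert are typically dimers too. Magnesium and cobalt should support the catalytic sites and DHH pairing, but they can't replace the missing contact. The 34 kDa intact mass matches 60.5 minus 26.5, which confirms the chain without telling you how many chains associate.

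I'd put down an expected dimer of 68 kDa. At 2.5 g/L divided by 68,000 g/mol, that is about 37 µM particles, or 74 µM subunits. Assuming a tetramer would give 136 kDa and 18 µM, which is probably twice the real mass and half the real particle concentration. Since the interfaces are inferred from relatives, confirm the mass by SEC-MALS or mass photometry in your vitrification buffer before committing microscope time.

This also affects what the session can deliver. A 68 kDa particle is difficult to align in cryo-EM, and even a good map would show only one catalytic dimer, leaving out how the two sit in the native enzyme. For that question I'd use the full-length protein, perhaps with a regulatory nucleotide to limit its motion. It would go on the form as 242 kDa, or about 10 µM particles at 2.5 mg/mL.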